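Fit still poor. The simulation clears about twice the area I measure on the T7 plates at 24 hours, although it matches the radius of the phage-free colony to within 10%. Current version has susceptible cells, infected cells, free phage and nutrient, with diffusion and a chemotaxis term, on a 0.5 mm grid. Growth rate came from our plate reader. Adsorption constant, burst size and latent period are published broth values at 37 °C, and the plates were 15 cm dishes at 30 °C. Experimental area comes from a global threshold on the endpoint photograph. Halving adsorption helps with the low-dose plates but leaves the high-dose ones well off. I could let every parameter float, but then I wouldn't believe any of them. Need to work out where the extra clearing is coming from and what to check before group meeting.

My best bet is that the model's phage are too effective. A single infected class lets some cells lyse almost immediately, which can keep the sector widening. I'll first split it into about 1/CV² sequential stages (CV being the latent period's coefficient of variation), keeping the same mean. I'll also separate attractant from nutrient, since leftover attractant can steer the flanks inward and narrow the sector, though they may not rejoin within 15 cm dishes.

I'm also using 37 °C broth values at 30 °C, and T7 yield falls as cells starve. I'll make burst size and lysis rate fall with local growth rate, then try a latent period 1.5 to 2 times longer, fitting one dose and predicting the others.

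Before refitting, I'll check the measurement by thresholding simulated total cell density like the photographs and comparing with a few hand-traced outlines. A global threshold could be missing hazy clearing.

If high doses remain off, resistant regrowth is next. Earlier images would show cleared ground that later refills, which would justify adding a resistant population.

For group meeting, I'll plot area against dose for each change separately. Afterwards, a one-step growth curve at 30 °C will pin down latent period and burst size.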